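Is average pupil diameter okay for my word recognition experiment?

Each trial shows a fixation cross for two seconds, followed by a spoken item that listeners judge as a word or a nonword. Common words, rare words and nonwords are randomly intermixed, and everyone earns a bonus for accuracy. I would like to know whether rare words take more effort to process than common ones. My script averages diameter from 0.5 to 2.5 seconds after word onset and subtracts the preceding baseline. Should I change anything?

Keep your baseline-corrected mean. Use the 500 ms before word onset as the baseline, average the corrected values for each listener and word type, and compare rare with common words. A trial-level mixed model with listeners and items as random effects will also account for variation among words.

The case to worry about is one where an advance cue reveals difficulty or reward and you want to measure preparation. That effort tends to arrive just before the target, too late to produce much size difference, so you would fit the slope of the trace around onset. Unequal preparatory rises can also carry over into the response to the target.

Your cross reveals nothing about the coming item, and the order is random. Listeners may well get ready during those two seconds, but on average they will do so equally for rare and common words. That shared rise cancels in the comparison. The effort you care about begins with the word, and your window allows the pupil time to express it. Just check that the word sets have comparable duration and loudness.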